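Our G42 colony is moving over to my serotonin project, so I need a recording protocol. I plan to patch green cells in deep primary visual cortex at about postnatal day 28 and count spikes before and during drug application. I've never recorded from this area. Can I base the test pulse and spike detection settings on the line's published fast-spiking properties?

What would make those numbers unsafe? In young animals, G42 cells in anterior piriform cortex and the endopiriform area are slower, broader-spiking and much higher in resistance, so neocortical settings fit them badly. But visual cortex is only new to me. It is neocortex, where this line marks fast-spiking parvalbumin cells, and deep layers are no exception. I'll set detection for narrow spikes, start from the published current range, adjust each cell's pulse to give a steady baseline count, and then wash in the serotonin.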